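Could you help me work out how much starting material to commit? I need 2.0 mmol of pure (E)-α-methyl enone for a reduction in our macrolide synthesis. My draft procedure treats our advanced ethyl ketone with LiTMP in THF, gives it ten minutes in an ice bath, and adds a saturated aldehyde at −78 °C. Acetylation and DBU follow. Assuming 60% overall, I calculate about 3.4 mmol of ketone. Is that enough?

Your estimate counts all the enone as E and could leave you a quarter short. Complex ethyl ketones enolized above −30 °C can end up near 3:1 E/Z, even with recooling and excess DBU. You would then have about 1.5 mmol of E before separation losses.

Replace the ice bath with a colder hold. Add 2 equivalents of LiTMP to the ketone, about 0.05 M in THF, at −78 °C. After 30 minutes, bring the internal temperature to just −50 °C for 20 minutes. Recool to −78 °C, add 1.5 equivalents of aldehyde, and quench with bicarbonate after 2 hours. Acetylate and eliminate the pooled adducts as planned.

Calculate the charge as follows:

Ketone needed = target amount ÷ (overall yield × E fraction × recovery from any isomer separation).

With cold enolization, 3.4 mmol is roughly the minimum. Your original conditions would require about 4.5 mmol, plus an allowance for separation. These figures rest on few substrates, so take a small portion through elimination and measure its yield and crude NMR ratio before committing the rest.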